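What would a reagent still do if its special feature were taken away? A protein overexpressed in fly clock cells may redistribute activity between day and night, yet unrelated proteins, which have no business in the clock, can do so as well. The strain of extra synthesis is a possible cause, and parental controls never experience it.

Likewise, certain fluorescent probes built to react with proteases still mark serum albumin when their reactive end is disabled. Why the label stays attached is unknown, but it makes the whole gel lane overstate enzyme activity. Both errors come to light only with a similar agent that lacks the intended function.

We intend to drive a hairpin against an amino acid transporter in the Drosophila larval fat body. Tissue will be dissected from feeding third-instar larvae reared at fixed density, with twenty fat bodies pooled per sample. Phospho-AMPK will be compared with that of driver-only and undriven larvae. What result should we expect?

Only the experimental group makes the agent at all, so its general and specific effects will arrive together. Hairpin expression is our counterpart of the extra protein or the sticky probe, and base-pairing with the transporter's message is the intended function. A rise is plausible, but could falsely suggest that the transporter sustains the tissue's energy supply.

In neurons, a driven hairpin with no fly target can raise head phospho-AMPK two- to threefold. Neither that size nor that direction is established for fat body, and there is no separate band to discard as there is with albumin. Measure the baseline as follows.

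1. Cross the same driver to a GFP hairpin, matching vector, insertion site and background.
2. Drive two or three hairpins against genes with no expected AMPK link.
3. Rear and blot all genotypes together, including the original controls.
4. Divide knockdown signal by GFP-hairpin signal, and treat a rise within the spread of the control hairpins as inconclusive.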